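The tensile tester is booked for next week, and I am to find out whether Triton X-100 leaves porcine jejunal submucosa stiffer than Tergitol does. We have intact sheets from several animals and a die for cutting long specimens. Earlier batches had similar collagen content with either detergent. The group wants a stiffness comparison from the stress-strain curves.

Ordinarily I would give each detergent one lengthwise half, but that can compare smooth tissue with wrinkled tissue. These adjacent regions can respond differently despite matching collagen: Triton may stiffen smooth tissue severalfold longitudinally while hardly affecting wrinkled tissue. I will separate them by appearance and randomize specimens from each to both detergents in every animal. I will calculate detergent differences within each region and loading direction, using animals as replicates. The evidence is sparse, so comparing identically treated regions will tell me how much this matters in our sheets.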